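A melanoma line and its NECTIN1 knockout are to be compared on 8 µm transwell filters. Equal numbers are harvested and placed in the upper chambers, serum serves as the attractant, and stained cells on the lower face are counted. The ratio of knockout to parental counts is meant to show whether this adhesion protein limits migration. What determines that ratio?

In a simple model, a free cell crosses with probability p, and a cell held by junctions crosses with probability rp, where r is below 1. Let f be the fraction of parental cells held during the assay, and treat all knockouts as free.

From N cells, the knockout yields Np migrants and the parent yields Np(1 − f) + Nrpf. Their ratio is therefore

R = 1 / [1 − f(1 − r)].

As f approaches zero, R approaches 1, however strong the restraint. Harvesting resets f to zero, and sparse plating keeps it low. Loading cells straight over serum can thus erase the effect.

Raising f requires contact and time before attraction begins. For contact, plate about 120,000 cells/cm². For time, starve the cells on the filter for 12 hours, excluding serum, insulin and IGF1 from both chambers. Then transfer the intact layer over 10% serum and count after 6–24 hours, depending on the line's speed.

Starvation may not produce junctions in every line. Confirm α-catenin at parental cell borders before interpreting R near 1 as no restraint.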